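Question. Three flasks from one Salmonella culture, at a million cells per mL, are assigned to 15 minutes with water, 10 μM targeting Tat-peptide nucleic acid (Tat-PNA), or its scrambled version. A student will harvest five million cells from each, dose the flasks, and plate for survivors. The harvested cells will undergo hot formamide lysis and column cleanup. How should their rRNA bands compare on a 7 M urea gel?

Model answer. Differences in folding could affect migration, but the denaturing gel largely removes that concern.

The design resembles one in which a routine preparation is trusted on newly treated material, where treatment and preparation can together create a false difference. Salmonella exposed to Tat-PNA is such a case. Hot formamide yields markedly shifted 23S and 16S bands despite cleanup, whereas lysozyme lysis does not. The cause is unknown, and testing free Tat can miss it, so extractions from treated cells need validating with each intact conjugate.

However, the artifact requires that the extracted cells have met the conjugate. Here they are harvested before dosing, so all three samples are untreated portions of the same culture. Their rRNA bands should align at the normal positions, and the student can use hot formamide as planned.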